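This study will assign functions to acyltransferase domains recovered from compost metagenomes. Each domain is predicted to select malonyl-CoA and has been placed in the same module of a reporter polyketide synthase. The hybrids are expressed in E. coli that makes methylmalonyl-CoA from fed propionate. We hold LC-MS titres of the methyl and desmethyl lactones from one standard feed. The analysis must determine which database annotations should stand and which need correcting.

Product ratios reflect precursor supply as well as selectivity, and this host has so little malonyl-CoA that correctly annotated domains can yield mostly methyl product. We will therefore classify existing results as undetermined. We will add matC and matB for malonate import and activation, then feed 20 mM neutralized malonate alongside propionate, which can shift ratios over a hundredfold. Controls will omit the genes, malonate or both. Assignments will rest on supplemented titres and ratios. Because domains may respond differently, we will verify increased malonyl-CoA by LC-MS before questioning any annotation.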